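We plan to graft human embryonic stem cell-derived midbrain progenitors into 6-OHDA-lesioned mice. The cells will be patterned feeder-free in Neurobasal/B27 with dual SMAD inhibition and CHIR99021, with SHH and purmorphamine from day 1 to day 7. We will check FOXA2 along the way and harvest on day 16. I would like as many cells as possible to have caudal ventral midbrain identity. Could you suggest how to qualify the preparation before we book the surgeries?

Qualify the cells by EN1/LMX1A co-expression, and if EN1 is low, keep 2 µM purmorphamine in the medium until patterning ends. Your FOXA2 check could pass a preparation with little EN1. In at least one human line, continuing purmorphamine gives a much larger EN1-positive fraction on day 13 than withdrawing it early, while the already high FOXA2, LMX1A and OTX2 percentages do not move.

1. Stain a harvest from your current schedule for all four markers. If EN1/LMX1A co-expression is already high, keep that schedule.
2. If EN1 alone is low, divide one differentiation in two. Withdraw purmorphamine on day 7 in one half and continue it to day 16 in the other, leaving everything else identical.
3. On day 16, count EN1/LMX1A double-positive cells as a fraction of all nuclei.
4. If the longer exposure does better and preserves FOXA2 and OTX2, confirm that in two more differentiations and adopt it. Otherwise, retain day 7 withdrawal and the day 16 harvest, and adjust the late CHIR99021 boost if EN1 stays low.

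Should you need more EN1, use the full schedule. Give CHIR99021 at 0.8 µM from day 0 and at 7 µM on days 11 to 16. Supply 2 µM purmorphamine and 100 ng/mL SHH (C25II) from day 1 to day 16, and add 100 ng/mL FGF8b from day 9. These doses suit your medium provided it contains no KnockOut serum replacement. In lines where this whole combination works, expect roughly 90% double-positive cells. Leave the Hedgehog start on day 1, since a day 0 start can lower LMX1A in a related schedule.

Whether longer exposure makes better grafts is unknown, so assess survival and behavioural recovery in their own right. Run the four-marker stain now, and book the surgeries once your schedule reproducibly gives high co-expression.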